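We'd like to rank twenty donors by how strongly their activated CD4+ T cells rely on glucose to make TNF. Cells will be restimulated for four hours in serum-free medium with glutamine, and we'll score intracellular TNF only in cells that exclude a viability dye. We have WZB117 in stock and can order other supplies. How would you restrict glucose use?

Most people would worry about dead cells dragging down the signal, but your dye excludes them. I'm more concerned about turning sensitivity to a compound into a score for one pathway. Compounds often reach connected processes, and the score then blends them. In bacteria, an inhibitor of sulfide production can even raise sulfide output, probably because related enzymes that remove the gas are inhibited too.

For you, the blend would be glycolysis and respiration. If TNF needs both, donors with vulnerable respiration could rank falsely high for glucose reliance.

WZB117 can suppress oxygen use in activated human CD4+ cells at 1 µM, probably off-target, about a hundredfold below the dose that fully stops glycolysis. You can't assume that a low, survivable dose is selective. Published results conflict, so check in several donors. Give 1–100 µM without glucose, follow oxygen use for 25 minutes, then supply 1 g/L glucose and read acidification. You may find no dose that strongly inhibits glycolysis while preserving respiration and viability. Unless you find one, rank donors by TNF lost on glucose withdrawal and recovered on add-back.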